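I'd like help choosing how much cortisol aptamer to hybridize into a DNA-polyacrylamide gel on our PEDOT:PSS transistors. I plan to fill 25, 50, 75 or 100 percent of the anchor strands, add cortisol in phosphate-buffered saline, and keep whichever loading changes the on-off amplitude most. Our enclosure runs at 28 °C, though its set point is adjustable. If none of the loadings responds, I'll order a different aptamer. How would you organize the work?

Find out where the aptamer responds before comparing loadings. In these gels, one cortisol aptamer lowers the amplitude near 20 °C, gives no significant response at 25 to 30 °C, and raises it near 35 °C, although it binds in solution at the silent temperatures. A second also reverses but does respond at 25 °C, so you can't predict where yours might go quiet. Four flat results at 28 °C could cost you a good binder.

1. Prepare replicate devices at one generous loading, along with nonspecific DNA gels and aptamer gels that will receive vehicle only.

2. Choose one near-saturating cortisol dose, well above the solution dissociation constant, because immobilization can weaken apparent affinity.

3. Equilibrate devices and solutions at about 21, 25 and 35 °C and at your 28 °C. At each temperature, record the amplitude before dosing, A0, and after it settles, A. Calculate (A − A0)/A0 and keep the sign.

4. Look for repeatable results with flat controls. If the controls flip too, track down the artifact before continuing. Across device batches, compare signs rather than amplitudes.

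5. Wherever the response vanishes, run isothermal titration calorimetry at that temperature. A curve clearly distinct from the dilution control shows binding. This takes much more sample and speaks only for the free aptamer.

6. Compare the four loadings within one batch at a responsive temperature you can use in practice. Titrate separately at each responsive temperature for apparent affinity, and repeat the sign check on the winning loading.

If 28 °C gives a clear response and the sensor will always run there, optimize there. If it is silent, first try moving the set point to a responsive temperature and calibrating at it. That remedy has yet to be proven as a design strategy, so confirm repeatability at the new setting, and keep the aptamer if it passes.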